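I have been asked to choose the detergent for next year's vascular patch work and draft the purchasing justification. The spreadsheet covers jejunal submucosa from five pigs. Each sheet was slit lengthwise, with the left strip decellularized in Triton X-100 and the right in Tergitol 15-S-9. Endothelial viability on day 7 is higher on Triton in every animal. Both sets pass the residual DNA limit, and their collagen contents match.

The purchase depends on that ranking, so I need to know whether the strips started as the same material. This tissue has smooth and wrinkled regions side by side, and a lengthwise slit can separate them. Viability can be roughly forty points higher on smooth tissue, enough to make the worse detergent win. Matching DNA and collagen cannot exclude that, and five pigs cut alike repeat the bias. I cannot name even a provisional winner.

I will inspect photographs and offcuts, then request a repeat. After removing the serosa, we will identify the regions by appearance, cut along their boundary and randomize pieces of each region from each pig to both detergents. At day 7, I will calculate Tergitol minus Triton per pig and region, then report means and confidence intervals with pigs as replicates. I will pool regions only if their differences agree.

Evidence for the regional gap is limited, so I will also compare regions under one detergent. The justification can then specify both a detergent and a tissue region.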